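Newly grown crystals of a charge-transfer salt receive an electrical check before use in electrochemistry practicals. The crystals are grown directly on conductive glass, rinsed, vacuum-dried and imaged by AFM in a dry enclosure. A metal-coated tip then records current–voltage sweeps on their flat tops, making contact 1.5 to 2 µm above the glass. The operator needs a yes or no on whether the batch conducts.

Accept a repeatable slope clearly above the noise as conduction through the crystal.

1. Read the contact height from the log. Leakage to a conductive support can pass for sample conduction when the tip is within some 20 nm of it. These contacts are roughly a hundred times higher, so a height calibration with reference particles is unnecessary.
2. Sweep the bare conductive glass before and after the crystals. This confirms that the tip works and shows the largest conductance you can measure.
3. Fit G = dI/dV around zero bias for several crystals, because one poor contact could hide conduction.
4. Pass the batch if the slopes consistently exceed the noise. Record a qualitative result, since contact resistance prevents reading G as an absolute conductivity.

Revisit this procedure if a preparation yields platelets only tens of nanometres high or less. Laboratories do not agree on how far leakage extends, and on some instruments it stops within a few nanometres. For such samples, check where insulating and conducting reference particles separate on our microscope.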